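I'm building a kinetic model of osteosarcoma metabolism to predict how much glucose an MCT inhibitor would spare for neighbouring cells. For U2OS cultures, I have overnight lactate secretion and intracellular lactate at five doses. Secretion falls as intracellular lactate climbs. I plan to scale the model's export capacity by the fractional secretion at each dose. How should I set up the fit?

Fit export capacity to directly measured permeability, P, and give glycolysis its own dependence on intracellular pH (pHi). Secretion is a poor substitute, because retained lactate can sustain efflux through fewer transporters, while mild acidification cuts production. Either would distort your glucose prediction.

Model export as J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out).

At each dose, record resting pHi with a calibrated ratiometric dye. Keeping drug present, apply 30 mM lactate for five minutes and switch quickly to lactate-free solution. P is the initial pHi slope times intrinsic buffering capacity, divided by [H⁺]in[lactate]in. Obtain buffering by stepwise ammonium removal, and take internal lactate as 30 mM × 10^(pHi − bath pH).

Next, fit the settled secretion rates from 16-hour time courses in well-buffered medium. Constrain the pH term by varying medium pH without drug, and any lactate feedback by adding L-lactate at matched pHi.

Evidence for compensation is uneven. It can be nearly complete in pancreatic lines, yet osteosarcoma output may remain depressed. Check whether your flux falls with P at constant pHi before letting export control the model.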